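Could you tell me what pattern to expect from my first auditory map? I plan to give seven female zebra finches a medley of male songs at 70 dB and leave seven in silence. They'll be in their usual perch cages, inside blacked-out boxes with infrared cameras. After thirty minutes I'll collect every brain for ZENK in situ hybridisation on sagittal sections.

Your groups may end up differing in what they do, although you assign only what they hear. Whenever such a side difference feeds the measurement, it can create a convincing but misleading pattern. People building protein trees face similar logic: sequences can form a well-supported family, probably only because they all evolve slowly.

Your side difference is hopping. Expect real auditory induction in NCM, caudal mesopallium, fields L1 and L3, and the shelf and cup regions. But also expect label in the anterior striatum, nidopallium and mesopallium of birds that move, which your comparison would attribute to hearing.

Blacking out the boxes won't prevent this. Song can get half or more of the birds hopping in darkness, and movement induces ZENK around the song nuclei even without hearing. Use your footage to decide who counts. Budget fourteen or more listeners to keep seven, and check that rough rate in a pilot. Have someone unaware of treatment count hops, steps and wing movements, starting an hour before the session. Settle a cutoff from resting controls before seeing sections. Then set movers aside as their own group, and compare only awake, quiet, still birds from both treatments.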